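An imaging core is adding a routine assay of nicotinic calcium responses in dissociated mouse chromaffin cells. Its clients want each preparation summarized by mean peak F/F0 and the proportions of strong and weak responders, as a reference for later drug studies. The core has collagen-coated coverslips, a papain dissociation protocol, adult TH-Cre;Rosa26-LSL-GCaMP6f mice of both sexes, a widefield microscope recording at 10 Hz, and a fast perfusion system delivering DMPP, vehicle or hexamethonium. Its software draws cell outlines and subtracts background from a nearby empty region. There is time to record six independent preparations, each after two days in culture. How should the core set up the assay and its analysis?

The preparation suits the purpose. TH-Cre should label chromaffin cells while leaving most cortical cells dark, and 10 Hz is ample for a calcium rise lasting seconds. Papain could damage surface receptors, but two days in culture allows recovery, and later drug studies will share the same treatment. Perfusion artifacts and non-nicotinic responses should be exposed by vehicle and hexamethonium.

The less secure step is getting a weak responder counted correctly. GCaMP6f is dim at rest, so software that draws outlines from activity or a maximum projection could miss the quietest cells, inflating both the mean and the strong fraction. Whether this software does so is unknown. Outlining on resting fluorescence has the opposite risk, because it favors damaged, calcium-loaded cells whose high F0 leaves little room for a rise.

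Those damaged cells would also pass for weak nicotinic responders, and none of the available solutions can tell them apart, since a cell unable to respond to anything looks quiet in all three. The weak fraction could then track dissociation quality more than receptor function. Before blaming either damage or receptors, I would ask whether two healthy cells with identical calcium rises must give the same ratio. They need not. Background from an empty region does not include a cell's own autofluorescence, which stays in F0 and compresses the ratio most where indicator is scarce. The genotype does not establish that every cell expresses equally, so this possibility needs checking.

The core should outline cells in transmitted light and hold illumination and exposure constant through vehicle, DMPP and hexamethonium recordings, ending with KCl to exclude unresponsive cells. Poorly labeled cells could still pass that test, so peak F/F0 must also be plotted against resting fluorescence. Small responses in unusually bright cells would suggest calcium loading, while small, normally timed responses in dim cells would suggest low expression. Each of the six preparations should be summarized by baseline brightness group, with separate counts, means and kinetics. Strong and weak labels should apply only among comparably bright cells, without treating dimness as reduced calcium entry.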